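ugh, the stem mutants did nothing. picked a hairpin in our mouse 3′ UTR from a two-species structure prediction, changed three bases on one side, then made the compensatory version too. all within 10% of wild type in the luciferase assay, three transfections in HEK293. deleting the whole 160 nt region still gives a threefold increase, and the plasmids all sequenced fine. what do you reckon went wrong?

Probably nothing went wrong technically, and that stem just isn't what represses. Two-species predictions are weak evidence, and your deletion fits a sequence element, such as a miRNA site or AU-rich element, elsewhere in the 160 nt or in the untouched loop. With no effect from disruption, the compensatory mutant had nothing to rescue.

Less likely, three changes didn't open the hairpin, or the deletion acts by changing spacing or polyadenylation. Refold the mutant with its flanks in RNAfold, and check TargetScan for sites matching miRNAs expressed in HEK293.

Then I'd make one batch of constructs: eight consecutive 20 nt substitutions across the region, a clean hairpin deletion, and a neutral replacement of all 160 nt. Screen the replacements for new seed matches. If a block derepresses, narrow it down with point mutations. If removing the hairpin does, try a loop mutant and a stronger stem disruption with its rescue. If the neutral replacement stays repressed, suspect spacing, and compare wild-type and deletion transcripts by 3′ RACE.

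Should the full replacement derepress but no single block does, you probably have redundant sites, so replace halves next. That threefold effect gives you plenty of room to map it.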